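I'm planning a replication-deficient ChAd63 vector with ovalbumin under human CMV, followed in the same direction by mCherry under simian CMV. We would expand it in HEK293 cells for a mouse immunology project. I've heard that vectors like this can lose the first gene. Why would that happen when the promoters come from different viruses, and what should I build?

Drop the paired CMV design. In ChAd63 it can lose the intervening gene almost entirely within three passages. The promoters probably recombine despite only about 61% identity, although a burdensome insert could also let deletions take over. Make separate ovalbumin and mCherry vectors and titrate their ratio. If every transduced cell needs both, first try human CMV followed by the unrelated human EF1α promoter, which may be unsuitable for clinical vaccines. Digest any tandem stock's DNA beside its parental plasmid, and immunise only once you have confirmed ovalbumin retention.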